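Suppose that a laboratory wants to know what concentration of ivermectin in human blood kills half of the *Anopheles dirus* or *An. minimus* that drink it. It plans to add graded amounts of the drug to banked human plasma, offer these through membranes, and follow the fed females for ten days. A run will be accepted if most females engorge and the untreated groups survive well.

**1. Would an accepted run answer the laboratory's question?**

No. At concentrations close to the LC50, spiked plasma is less lethal than whole blood to *An. dirus* and more lethal to *An. minimus*, for reasons that remain unresolved. The acceptance rules cannot detect this, because the two meals give similar engorgement and similar survival when no drug is present.

**2. Could the laboratory measure the gap in one species and adjust both?**

It could not. Correcting *An. dirus* means revising mortality upward, whereas *An. minimus* mortality is already too high. Any replacement meal needs its own calibration in each species. That means splitting a cohort between the replacement and fresh blood at one matched final concentration near the LC50, with untreated controls, and comparing ten-day deaths across three replicates.

**3. What should go into the feeders?**

The meal should be fresh whole blood. Blood from the freezer will not serve, as under a fifth of *An. dirus* and hardly any *An. minimus* accept it. The laboratory should dilute its DMSO stock in human AB-positive plasma in amber glass, mix one volume with 99 volumes of fresh blood, and feed that to both species.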